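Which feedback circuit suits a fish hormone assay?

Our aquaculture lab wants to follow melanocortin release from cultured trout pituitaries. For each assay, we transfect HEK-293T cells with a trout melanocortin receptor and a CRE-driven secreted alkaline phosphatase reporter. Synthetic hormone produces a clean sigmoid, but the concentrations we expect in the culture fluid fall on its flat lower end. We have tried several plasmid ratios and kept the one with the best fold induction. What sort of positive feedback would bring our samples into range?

Make a pool with the receptor stably integrated, and measure its EC50 before designing any feedback. Sensitivity can improve by two orders of magnitude or more on leaving transient co-transfection, even without picking clones. The probable reason is that transfected cells carry wildly different plasmid numbers. Your ratio tests moved the average without removing that variation, and fold induction at saturation tells you little about low doses.

Place the receptor under a constitutive promoter in a Sleeping Beauty transposon carrying a resistance marker. Preferably, give the reporter its own transposon and a different marker. For 600,000 cells, use 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine, and leave the mixture on for 16 hours. Select for around ten days, beginning with 5 µg/mL blasticidin and 2.5 µg/mL puromycin as appropriate. An untransfected well must die completely.

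Next, plate the pool beside your usual transfectants and cells lacking the receptor. If you integrated only the receptor, supply the reporter by transfection. Keeping reporter, medium and timing the same, give triplicate wells vehicle or hormone from 1 pM to 10 µM for roughly 24 hours.

Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with c the hormone concentration and h the Hill slope. Make sure you reach both plateaus, and compare log EC50 over independent runs. Do not simply divide your present EC50 by a hundred, since support for the effect is limited and your receptor may behave differently.

Finally, see whether sample-level concentrations give graded responses exceeding the vehicle mean by more than three standard deviations. If they barely do, or you want a lasting line, sort single cells and test a few dozen clones. Return to feedback only if those also fail. Validate your chosen line with an antagonist, in pituitary culture fluid and over successive passages.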